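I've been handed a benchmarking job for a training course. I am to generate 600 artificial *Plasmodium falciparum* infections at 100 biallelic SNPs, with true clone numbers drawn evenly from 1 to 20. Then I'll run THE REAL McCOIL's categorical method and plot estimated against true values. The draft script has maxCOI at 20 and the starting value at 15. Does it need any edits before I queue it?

The first thing I want to compare is the cap and the range of the truth. A cap of 20 is a poor choice when it lies far above anything in the population. In low-transmission falciparum simulations, that cap with a start of 15 gives some single-clone samples estimates in the teens despite no heterozygous calls, and bringing the cap down to the true maximum improves accuracy.

Here, though, the true maximum is 20. I know that because I am generating the infections myself, so the script already has the matching value. Lowering it would make correct answers impossible for every sample above the new limit. With a cap of 10, about half my dataset would be forced below its true clone number, and the plot would show a plateau of my own making.

The starting value of 15 lies within the cap, so that can stay too. Any estimation errors will be visible against the known values, which is the purpose of the benchmark. I'll record both settings in the caption and queue the script unchanged.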